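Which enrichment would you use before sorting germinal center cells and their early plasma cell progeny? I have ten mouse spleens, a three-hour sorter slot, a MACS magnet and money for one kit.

I would use negative selection, spending the money on anti-biotin microbeads and using your own biotinylated antibodies against IgD and CD3, plus Ter119 if you skip red cell lysis. This removes most naive B cells and T cells while leaving germinal center cells and their progeny untouched. It assumes you have or can borrow the antibodies and LS columns. Adding CD11b or Gr-1 helps if myeloid cells are abundant.

Ten spleens will give roughly a billion cells, whereas three hours on a 100 micron nozzle at 5,000 to 8,000 events per second handles only about 50 to 70 million after setup. You therefore need around fifteenfold enrichment to sort everything. One depletion may give only five to tenfold, so pilot a spleen and be ready to run a second column or sort only part of the sample.

Work in cold PBS with 0.5% BSA and 2 mM EDTA. Stain at about 100 million cells per mL with titrated antibodies for 15 to 20 minutes, wash, and add beads as directed, usually 20 microliters per ten million cells. Allow about one LS column per spleen, since each holds roughly 100 million labeled cells, and collect the flow-through and washes. Include fluorescent streptavidin in the sort stain to dump stragglers, and filter just before sorting.

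If you have no antibodies, a germinal center negative selection kit is convenient, but check its cocktail first. Avoid anything containing CD43 or CD138 antibodies, as in many B cell kits, because these remove plasma cells, and be wary of CD38 depletion too. PNA or GL7 positive selection is better if germinal center cells are the priority, but loses maturing progeny. CD138 selection suits plasma cells alone.

A strict GL7 sort gate can lose those progeny too, since they appear to shed GL7 as Blimp-1 rises. If you have a Blimp-1 reporter, also keep the GL7-low bright cells within the B220-positive, IgD-low, CD95-positive gate. Leave out GL7-negative dim cells, which are mostly unmutated around day 10 of a primary response, and sequence a few of each to confirm the split.

In the pilot, stain the input, flow-through and retained fractions and count your target cells in each. On the day, start enrichment about three hours before the slot and keep a little unenriched sample from each mouse for true frequencies.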